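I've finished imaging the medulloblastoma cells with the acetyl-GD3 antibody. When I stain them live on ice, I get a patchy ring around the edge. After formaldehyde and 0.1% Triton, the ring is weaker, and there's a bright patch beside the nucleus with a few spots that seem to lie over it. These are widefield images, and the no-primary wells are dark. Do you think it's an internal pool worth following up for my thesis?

Yes, it is worth a couple of weeks of checks before you build a thesis aim on it. A patch beside the nucleus fits the Golgi, where GD3 is made and acetylated, or recycling endosomes. However, formaldehyde fixes gangliosides poorly, and Triton can extract and relocate them. That probably explains the weaker ring and could contribute to the patch. The spots may simply lie above or below the nucleus, so I wouldn't call them nuclear from widefield images.

First, see whether the patch appears without Triton. Fix in 4% formaldehyde for 15 minutes and compare no detergent, your Triton protocol and 0.05% saponin, keeping saponin in the antibody solutions and washes. Avoid methanol and acetone, which extract lipids. If saponin gives poor access, as it can with an IgM, try freeze-thaw permeabilization. To separate the pools, saturate the surface of live cells with primary and one secondary, then fix, permeabilize and restain using a second color. Some of the ring's patchiness may be antibody-induced clustering.

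Your dark wells only clear the secondary and autofluorescence, so add a matched isotype control and remove the acetyl groups from one fixed coverslip, using 9-O-acetylesterase or 0.1 M NaOH for 20 to 30 minutes. Real staining should disappear, but that doesn't prove it is the ganglioside. These antibodies can also bind glycoproteins, which stay in fixed cells after Triton, though how much this contributes in medulloblastoma is uncertain. Several days with a glucosylceramide synthase inhibitor, or chloroform/methanol extraction of a fixed coverslip, will test whether the carrier is a glycolipid. If the patch or spots persist, Western blot a lysate with the same antibody to look for protein carriers.

Next, take confocal z-stacks with DAPI and GM130 or TGN46 for the Golgi, transferrin receptor for recycling endosomes and LAMP1 for lysosomes. These compartments crowd together, so dispersing them with 10 µM nocodazole for two hours makes it easier to see which marker your signal follows.

If the patch appears only with Triton or survives deacetylation, I'd let it go. A specific Golgi signal alone may just reflect normal synthesis. It becomes thesis material if the pool exchanges with the surface, or changes with differentiation, drug treatment or sensitivity to apoptosis.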